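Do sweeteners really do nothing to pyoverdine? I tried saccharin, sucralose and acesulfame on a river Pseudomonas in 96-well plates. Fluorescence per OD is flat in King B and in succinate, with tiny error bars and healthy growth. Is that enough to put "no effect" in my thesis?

Only if you add "in microplates". Both media sat in wells, where poor aeration may cap production and disguise inhibition. That evidence comes from just one strain, so check yours. Repeat each sweetener's highest dose that allowed normal growth, using 5 mL in 50 mL flasks at about 180 rpm, with matched plates and at least three biological replicates. Calculate treated/control ratios of blank-corrected fluorescence per OD, using each vessel's own solvent controls. Report no substantial effect under those conditions only if both confidence intervals exclude a meaningful change.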